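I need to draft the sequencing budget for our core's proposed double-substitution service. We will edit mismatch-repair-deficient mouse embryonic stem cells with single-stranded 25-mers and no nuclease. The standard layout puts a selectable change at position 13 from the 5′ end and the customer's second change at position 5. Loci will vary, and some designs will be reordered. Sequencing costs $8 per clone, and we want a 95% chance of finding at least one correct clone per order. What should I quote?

The price depends on the fraction p of selected clones that also carry position 5. I can't set that near one just because the changes share an oligo. The oligo is cut internally, 3′ of the outer change, and p is usually around 0.1.

First I'll turn p into a cost. The chance of missing in n clones is (1 − p)^n, so I need n = ln(0.05)/ln(1 − p), rounded up. At p = 0.1, that means 29 clones, or $232. Budgeting for two would leave about four orders in five unfilled.

Next I'll fix the design. I'll specify phosphorothioates at linkages 5–6, 6–7 and 7–8, with a locked nucleic acid (LNA) at position 13. Where this takes p to about 0.9, two clones suffice, at $16. The order template must fix those linkages, since a block between positions 8 and 11 gives about 0.5, meaning five clones and $40. End protection earns no discount. Terminal phosphorothioates don't improve p, and a terminal LNA or acridine mainly gives me more colonies to screen.

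Then I'll allow for new targets. The loss isn't peculiar to one locus, but I would be guessing if I promised 0.9 at every customer's gene. For each new locus or spacing, we'll transfect a plain oligo and one with three linkages just 3′ of the outer change, count selected colonies per cell plated, and sequence about 20 from each. Those 40 reads cost $320 and should normally supply the first correct clone too.

Finally I'll choose the oligo for repeats. Plain stays if it already retains the change. Protected wins if it clearly raises p and gives enough correct colonies, which a higher share alone doesn't ensure.

I'll quote $320 of sequencing for each new design, and price repeats at $8 × n using that design's measured p.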